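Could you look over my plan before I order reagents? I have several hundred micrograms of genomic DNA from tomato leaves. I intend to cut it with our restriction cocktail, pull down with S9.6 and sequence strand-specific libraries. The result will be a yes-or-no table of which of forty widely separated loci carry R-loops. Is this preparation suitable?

Go ahead with your restriction cocktail. It becomes a problem when you need R-loop boundaries, because peaks spread out to the restriction sites. That job calls for mung bean nuclease, which cuts junctions and spares hybrids, whereas S1 can misplace the edges. Your table records only presence at well-separated loci, and you have plenty of DNA, so broad peaks will answer the question. Digest, immunoprecipitate and sequence as planned, and score a locus as positive when its enrichment disappears in an aliquot pretreated with RNase H.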